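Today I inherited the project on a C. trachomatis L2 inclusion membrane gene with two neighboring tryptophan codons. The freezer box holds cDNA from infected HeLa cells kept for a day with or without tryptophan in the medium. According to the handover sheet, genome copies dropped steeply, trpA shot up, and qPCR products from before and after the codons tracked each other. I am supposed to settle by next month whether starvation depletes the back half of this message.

I first need cultures in which polarity demonstrably occurs. I'll use 120 µM indolmycin in tryptophan-free medium, 8–28 hours after infection, and look for ytgD:ytgA to drop against fed and withdrawal-plus-vehicle controls. Titrated interferon-gamma will be my cross-check. Only then will I interpret my gene's 2^(Ct5′ − Ct3′).

The handover markers cannot validate this negative, because omitting tryptophan can stall growth and derepress trpRBA yet leave ytgCR unpolarized. That distinction rests on limited evidence, so I'll assay ytgCR in every arm. The old samples get logged as showing no polarity under medium-only limitation.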